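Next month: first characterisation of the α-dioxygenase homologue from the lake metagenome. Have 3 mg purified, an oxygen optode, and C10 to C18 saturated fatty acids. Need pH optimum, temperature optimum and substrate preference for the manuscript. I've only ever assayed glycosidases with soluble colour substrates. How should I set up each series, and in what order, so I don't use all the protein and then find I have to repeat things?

Establish the assay first, then run pH, temperature and substrates, in that order. Freeze single-use aliquots, reserve 1 mg, and check the Soret band beforehand, since adding heme later would mean repeating everything.

Start with 1 mL stirred, closed, bubble-free reactions at 25 °C in 0.1 M Tris-HCl at pH 7.5, containing 200 µM lauric acid, 0.1% Triton X-100 and 1% ethanol. Record a baseline, then add 1 to 10 µg enzyme, aiming for 10 to 30 µM oxygen per minute. Confirm that rate scales with enzyme, and use the earliest linear slope because these enzymes self-inactivate. Unlike your glycosides, fatty acids precipitate and partition into micelles, so try each once at two detergent levels now, then fix the detergent and reference substrate.

Run pH 5 to 10 in triplicate with 0.1 M acetate (5 to 6), Tris-HCl (7 to 9) and glycine-NaOH (9 to 10). Phosphate, PIPES, HEPES, MOPS and universal mixtures inhibit some α-dioxygenases and can give a false optimum, so use them only if they match these buffers' rates at the same pH. Plot each buffer separately, and check the pH after reactions, since acetate at 6 and Tris at 7 buffer weakly. The optimum will partly reflect substrate solubility.

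Next cover 10 to 50 °C in five-degree steps. Air-equilibrate the buffer, adjust its pH and calibrate the optode at each temperature, because both sensor response and oxygen solubility change.

Finally, compare all substrates at 50 and 200 µM, noting cloudiness, since low C16 and C18 rates may reflect poor dispersion. About 150 runs at 5 µg use only 0.75 mg. Include enzyme-free blanks and a daily reference reaction, and confirm by GC-MS that the product is the aldehyde one carbon shorter.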